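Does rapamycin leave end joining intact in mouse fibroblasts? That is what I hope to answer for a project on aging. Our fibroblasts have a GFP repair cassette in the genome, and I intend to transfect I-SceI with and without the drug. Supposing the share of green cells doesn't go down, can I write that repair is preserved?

First see what rapamycin does without I-SceI. Birabresib lights up U251 EJ2-GFP cells with no nuclease, and background like that can hide a drop in repair. It isn't established for rapamycin or your fibroblasts, but every drug and reporter deserves the check.

Compare green percentages for drug and vehicle, both lacking nuclease, using your experiment's concentration and timing. A considerable rise relative to your normal I-SceI response confounds the assay, in which case pre-cut, non-replicating reporter plasmids are a workable alternative. If the backgrounds match, trust your original comparison.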